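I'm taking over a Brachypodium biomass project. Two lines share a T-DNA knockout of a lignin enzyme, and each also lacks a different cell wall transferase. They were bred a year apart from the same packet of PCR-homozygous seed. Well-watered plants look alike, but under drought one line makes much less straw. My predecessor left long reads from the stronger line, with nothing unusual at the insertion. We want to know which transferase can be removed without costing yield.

Sharing a packet doesn't guarantee sharing the DNA around the insertion. Each cross could have captured a different structural version, and neither the PCR nor well-watered growth need reveal it. The weak line is the one I have to explain, and I have no reads from it. I know of this problem only at one Arabidopsis locus, so I can't guess its likelihood here.

First I'll trace the founders and make sure both lines have long reads from the drought-tested generation, each with its own locus assembly. Normal-looking junctions won't exclude a duplication longer than the reads, so I'll scan several hundred kilobases of each flank, scaling windowed coverage to the genome median. Two copies should sit near 1, three near 1.5 and four near 2. Split reads will show where any extra segment joins and which way it faces.

Any variant gets a breakpoint assay and a cosegregation test against straw mass. I'll also drought the original stock, weighing plants individually, and start rebuilding the weak genotype with another allele of the lignin gene.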